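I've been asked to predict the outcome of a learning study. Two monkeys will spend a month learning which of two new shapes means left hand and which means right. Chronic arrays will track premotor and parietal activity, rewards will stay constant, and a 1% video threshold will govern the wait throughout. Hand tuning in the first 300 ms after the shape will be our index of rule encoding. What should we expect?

The easy prediction is a rising curve. But we're using a fixed ceiling on behaviour as though it fixed the behaviour itself. Under an unchanged ceiling, small responses can go from random to highly systematic, and anything coupled to them will change too, without a single extra rejection.

As a monkey learns what a shape means, it may also start nudging the appropriate hand. Commands and feedback from that nudge would fall in our early window. The index would rise too steeply, and we'd mistake a new motor habit for a stronger representation of the rule. If only one monkey acquired the habit, we might even conclude that they learn differently. I can't predict whether either will. The evidence tying twitches to transient tuning is sparse, and the extension to learning is my own guess.

My forecast must therefore be conditional, since trials accepted at 1% can still contain movements specific to the instruction. I'll ask for continuous traces of each hand, with a baseline preceding the shape. For each monkey at each stage of training, I'll test whether a cross-validated linear discriminant reads the instruction from accepted cue and delay motion better than with shuffled labels. If motion decoding and tuning climb together, I'll describe the rise as possibly movement-related. The case for rule encoding must rest on tuning that emerges in an animal whose motion stays uninformative.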